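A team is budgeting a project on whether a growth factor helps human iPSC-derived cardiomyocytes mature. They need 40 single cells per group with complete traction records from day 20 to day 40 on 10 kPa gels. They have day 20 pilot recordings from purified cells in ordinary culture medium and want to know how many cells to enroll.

Complete records equal starting cells times retention, so enrollment is 40 divided by retention. Retention, in turn, depends on feeding. Glucose flatters day 20 size and strength but hastens later weakening and death, more so on stiffer gels.

Hence, maintain the purification recipe from replating through day 40, with no glucose break: glucose-free RPMI 1640, 4 mM sodium DL-lactate, glutamine and B27 with insulin, refreshed every other day. Expect roughly a third to remain, giving about 120 per group. Laboratories disagree on the advantage, so check full-length retention in both media before committing funds.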